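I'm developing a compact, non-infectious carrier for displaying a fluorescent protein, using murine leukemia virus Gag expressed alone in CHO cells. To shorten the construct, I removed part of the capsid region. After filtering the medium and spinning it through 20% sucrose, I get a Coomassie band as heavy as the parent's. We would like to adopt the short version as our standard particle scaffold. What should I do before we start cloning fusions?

First find out by electron microscopy whether the short version makes particles at all. Gag that cannot assemble properly may still pellet in Coomassie-visible amounts, probably on shed membrane. The evidence is limited and comes from HIV-1 Gag, so test your scaffold directly.

1. Transfect CHO cells with the short construct, its parent and empty vector on independent occasions.
2. Blot pellets and lysates with an antibody to a retained region. Report 100 × (short pellet/lysate) / (parent pellet/lysate) as release of pelletable Gag.
3. Fix the cells at about 48 hours, even if release looks excellent. Search thin sections for shells at the surface, inside cells and between them.
4. If you find none despite the band, image the pellet for rare or irregular particles.

Start cloning if you see round buds and free shells like the parent's. If there are only broad, dense patches of membrane, keep the parent, because the deletion prevents recognizable particles in your system, whether through misfolding or lost contacts.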